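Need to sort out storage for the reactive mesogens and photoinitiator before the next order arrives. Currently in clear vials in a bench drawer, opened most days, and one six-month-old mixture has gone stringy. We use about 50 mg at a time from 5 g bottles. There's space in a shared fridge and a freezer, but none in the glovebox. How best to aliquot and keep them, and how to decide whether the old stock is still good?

Freeze single-use aliquots in the dark. The stringy mixture has probably polymerised and should go to waste.

1. Under yellow light, split each bottle into a month's worth of 50 mg portions and several 500 mg reserves, using dated amber vials with PTFE-lined caps.
2. Leave air in the headspace, since common acrylate inhibitors need oxygen. No glovebox is necessary.
3. Keep mesogens boxed with desiccant at −20 °C and photoinitiator separately in the fridge, unless the supplier specifies otherwise. Mix only as needed.
4. Warm vials for 30 minutes before opening to prevent condensation.
5. Test old mesogens against the new delivery. Reject any that leave haze or gel in dichloromethane, or whose clearing point has shifted by more than about 2 °C. Check the initiator by test-curing fresh monomer.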